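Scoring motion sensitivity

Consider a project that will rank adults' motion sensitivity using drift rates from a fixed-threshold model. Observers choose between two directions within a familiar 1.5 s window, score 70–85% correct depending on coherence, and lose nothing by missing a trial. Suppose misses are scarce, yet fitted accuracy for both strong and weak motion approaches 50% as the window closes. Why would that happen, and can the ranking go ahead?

Short, practised deadlines can produce this pattern, though laboratories' results differ. Responses requiring no net evidence are at chance whatever the coherence. Whether unpenalized observers get there by gradually lowering their standard or by guessing late is unknown.

The endpoint is partly extrapolated, so first check whether your regression also reaches 50% on simulated fixed-threshold data. Then compare fixed-threshold, rising-urgency and timed-guessing models, all with drift variability, on predicted misses, late accuracy and BIC. Report only those differences in rank that persist across the models that fit.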